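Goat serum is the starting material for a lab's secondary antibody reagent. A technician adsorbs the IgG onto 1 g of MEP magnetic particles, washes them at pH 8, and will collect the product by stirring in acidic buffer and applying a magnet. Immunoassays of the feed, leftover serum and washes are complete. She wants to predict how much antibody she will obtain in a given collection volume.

The bound amount B is feed minus unbound minus wash IgG. During elution, it divides between liquid and particles. Suppose volume V holds antibody at concentration C, while particle mass m retains KmC. Then B = VC + KmC, so the fraction released is f = VC/B = 1/(1 + Kc), where c = m/V.

Recovery therefore depends on crowding, through c, and on the eluent, through K. Customary 50 mM acetate at pH 4 leaves K large, so f can fall below one fifth at 20 mg/mL, and further acidification may barely help. For 0.5 M acetate at pH 4, a starting K of 0.017 mL/mg predicts about three quarters in 50 mL, but only half in 17 mL.

She should plan on ten minutes of mixing in 50 mL of the stronger buffer. Because findings vary among laboratories and goat IgG may differ, she should first measure f on aliquots across 0.05–1 M and calculate each K = (1/f − 1)/c. Strength costs purity, so she should use the weakest adequate buffer and examine albumin by SDS-PAGE.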